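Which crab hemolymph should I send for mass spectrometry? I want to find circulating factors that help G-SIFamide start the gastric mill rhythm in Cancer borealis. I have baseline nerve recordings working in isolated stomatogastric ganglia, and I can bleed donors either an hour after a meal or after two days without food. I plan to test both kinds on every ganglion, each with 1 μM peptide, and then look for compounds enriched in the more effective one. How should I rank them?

Most people would alternate the order, wash between samples, and rank the paired responses. That favors whichever sample goes first. A single application of 1 μM G-SIFamide in hemolymph nearly abolishes later gastric mill activation, even after hours of washing. Alternating the order only dilutes the difference you hope to explain chemically. The peptide still speeds the pyloric rhythm, so the ganglion will look recovered.

Instead, randomly assign each ganglion one kind of hemolymph:

1. Cut descending inputs and rest the desheathed ganglion for 30 minutes.
2. Apply hemolymph alone in a petroleum jelly well for 15 minutes.
3. Replace it with the same hemolymph containing fresh 1 μM peptide for 15 minutes.
4. Drop the first minute and score four 200-second segments. Look for inferior cardiac (IC) bursts of at least one second, with pyloric interruptions and coordinated gastric neuron activity. Do not require strict lateral gastric/dorsal gastric alternation, because dorsal gastric timing varies.

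Rank the groups by rhythmic fraction and long IC burst count, with one value of each per ganglion. Evidence for a feeding advantage is still thin, so check your confidence interval before paying for spectrometry.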